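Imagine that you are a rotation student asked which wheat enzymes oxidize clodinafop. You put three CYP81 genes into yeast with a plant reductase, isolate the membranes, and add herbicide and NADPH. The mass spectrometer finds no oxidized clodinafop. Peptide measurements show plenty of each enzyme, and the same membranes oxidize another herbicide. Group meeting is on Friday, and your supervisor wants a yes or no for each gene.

Your answer is that you cannot tell yet. Microsomes can miss clodinafop oxidation that living yeast reveal, even with the enzyme plainly present. So incubate induced cultures with clodinafop for 24 hours, treat empty-vector yeast identically, and compare their supernatants by LC–MS for small product peaks.

Now, are cells always better? No, because with nicosulfuron they can show nothing while microsomes work. There you start with membranes and NADPH. Either format can fail depending on the compound, which is why your positive control must oxidize the very herbicide you are asking about, in the format you used.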